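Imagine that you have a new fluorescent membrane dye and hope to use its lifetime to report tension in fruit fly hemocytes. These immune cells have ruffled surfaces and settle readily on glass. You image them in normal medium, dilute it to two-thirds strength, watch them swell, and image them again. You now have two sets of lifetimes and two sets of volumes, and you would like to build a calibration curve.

Measure tether force in the same cells before and after dilution, and calibrate against that. Include an isotonic sham, and match the timing to your imaging. Apparent tension is F²/(8π²κ), with F the force and κ the bending rigidity. Remember that it includes attachment to the cortex.

Why take the trouble? Your two conditions may have the same tension. A round cell that gains half its volume needs only about 30% more surface, because area follows volume to the two-thirds power. Ruffles may supply that with hardly any extra pull, even in a cell whose tension starts low. Your dye could still respond to altered curvature or lipid packing, and you would mistake that for a tension signal.

If force holds steady within a narrow confidence interval, you have just one point on your curve. Work through stronger dilutions until force rises in cells that remain intact.

This expectation is borrowed from neutrophil-like cells, and laboratories do not all agree. Hemocytes may have less accessible membrane, so let your own tethers settle it.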